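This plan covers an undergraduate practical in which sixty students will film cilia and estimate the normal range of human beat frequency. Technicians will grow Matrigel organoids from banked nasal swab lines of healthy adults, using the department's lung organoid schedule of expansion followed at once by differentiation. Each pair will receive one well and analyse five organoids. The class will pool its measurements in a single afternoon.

A hasty class average could describe a few exceptional organoids while most wells offer little to measure. Unlike lung cultures, nasal organoids largely remain solid, and those that do show scarcely any motile cilia. Cilia may require a lumen, or both may depend on the organoid maturing.

Our first analysis will therefore be a rehearsal. One passage of each line will expand for ten days. Half the wells will enter PneumaCult-ALI with 10 µM DAPT immediately. The others will first spend four days in Advanced DMEM/F-12 with nothing but 1% each of HEPES, GlutaMAX and penicillin/streptomycin, then differentiate for 6–10 days. Both sets will be fed on alternate days.

The second schedule produces dense beating, but we are treating its superiority as an open question, since results depend on the laboratory. On days 10 and 14 out of expansion medium, technicians will record what proportions of all organoids are hollow and beating. Class plates will get the basal days if these clearly increase beating, and will otherwise follow the departmental schedule.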